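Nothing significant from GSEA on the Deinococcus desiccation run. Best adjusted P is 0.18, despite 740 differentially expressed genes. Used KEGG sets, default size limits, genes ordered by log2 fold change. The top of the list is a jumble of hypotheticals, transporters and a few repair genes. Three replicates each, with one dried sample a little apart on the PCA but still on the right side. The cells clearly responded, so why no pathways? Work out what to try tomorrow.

My best bet is the ranking. Raw log2 fold change lets noisy, low-count genes take the extremes, which would explain the jumble at the top. Tomorrow I'll check the base means of the top and bottom fifty, keep genes with at least 10 counts in three samples, and rerun on the signed Wald statistic. The input needs to be every retained gene, not just the 740.

Next is KEGG coverage. I'll count how many ranked genes, and how many of the 740, belong to any set. Very few matches overall would point to an identifier problem, such as old versus new locus tags. Reasonable matching but few responders would mean KEGG misses the biology, which is plausible because ddr genes, pprA and hypotheticals are poorly represented in its pathways. I'll also lower the minimum set size to 5, since defaults of 10 or 15 can discard small pathways.

If coverage is the problem, I'll add GO and COG sets from eggNOG-mapper, plus a published radiation and desiccation response regulon, chosen before I see how it scores. Checking ddrA, ddrB, pprA and recA gives me a quick positive control. If they're flat, harvest timing matters, as much of the repair response may come during rehydration.

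The outlying dried sample is the least likely cause, given 740 significant genes. I'll check its assigned reads and rRNA fraction and run once without it as a sensitivity test, but keep it unless there's a technical fault.

Failing all that, I'll run over-representation on up and down genes separately, with tested genes as background, because sets moving both ways can score weakly in GSEA. If that's empty too, I'll describe the response by operon and regulon and stop tuning for a P value.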